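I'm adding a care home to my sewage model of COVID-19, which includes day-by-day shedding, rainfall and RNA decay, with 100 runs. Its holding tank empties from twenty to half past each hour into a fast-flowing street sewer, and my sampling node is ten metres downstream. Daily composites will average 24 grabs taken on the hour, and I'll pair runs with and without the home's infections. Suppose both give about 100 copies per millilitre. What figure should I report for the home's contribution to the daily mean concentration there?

Let's draw one hour on the board. The tank discharges from minute 20 to minute 30, and we sample at minute 0. At roughly half a metre to a metre per second, the discharge covers ten metres in 10 to 20 seconds, so it has gone almost half an hour before our next grab.

Could hourly sampling just add noise that averages out? That would hold if discharges came at random times, but both schedules repeat hourly, so all 24 grabs miss the pulse in all 100 runs. Mixing would have to stretch the pulse by about 30 minutes to rescue us, which is implausible over ten fast-flowing metres. Our paired runs would therefore match however much the residents shed, and the 100 copies per millilitre is the upstream background.

So we shouldn't report zero, and these results cannot give us the true figure. We need to rerun with output every minute or so, average over the whole day and subtract the paired runs. The time-averaged contribution will be about one sixth of the excess concentration during discharge. For a flow-weighted mean, we divide the home's daily RNA load by the total daily volume passing the node.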